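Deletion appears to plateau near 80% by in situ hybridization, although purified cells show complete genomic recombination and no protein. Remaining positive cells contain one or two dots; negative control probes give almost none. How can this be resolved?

Your deletion is probably complete, and the in situ is detecting residual RNA from the recombined allele. Removing a floxed exon usually leaves the promoter working, so cells still make a shortened transcript. Nonsense-mediated decay clears most of it, but a probe covering retained exons will catch the remainder. If one dot counts as positive, you get an apparent plateau.

First, compare the probe's target region with the floxed interval, since standard probes often span about a kilobase and extend well beyond a small deletion. Even custom probes may overhang into retained exons. Then look at where the dots sit. One or two nuclear dots suggest nascent RNA at the transcription sites, whereas cytoplasmic dots suggest mutant message that has escaped decay.

If you have a germline null with the same deletion, process it alongside conditional and Cre-negative tissue to see what complete loss looks like with your probe. Set thresholds from the two controls, score blind, and estimate retention from the positive fractions as (conditional − null) / (Cre-negative − null). Complete deletion should give nearly zero.

The direct fix is a probe confined to the deleted sequence, using a short-target assay such as BaseScope if necessary. Run floxed Cre-negative tissue alongside to confirm sensitivity. The dots should vanish in the knockout, and a probe against the new exon junction should appear only there. A cheaper check is RT-qPCR on your purified cells, with one assay inside the deletion and one in retained exons, plus a no-RT control. Loss of the first with persistence of the second confirms a mutant transcript.

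If your probe already lies wholly within the deletion, the likeliest source is RNA from overlapping, undeleted cells or their processes, which negative control probes cannot reveal. Use confocal stacks and tighter cell boundaries, and compare with dot counts in cell-sized areas of adjacent tissue.

Least likely is that purification missed cells that escaped recombination, which matters mainly if you sorted on a Cre reporter. Such cells should have roughly wild-type dot counts, so this is only plausible if controls also have very few. Sorting on an independent marker would settle it.

For the paper, show the distribution of dots per cell for each genotype, summarized by animal, and base the deletion efficiency on the DNA and protein results.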